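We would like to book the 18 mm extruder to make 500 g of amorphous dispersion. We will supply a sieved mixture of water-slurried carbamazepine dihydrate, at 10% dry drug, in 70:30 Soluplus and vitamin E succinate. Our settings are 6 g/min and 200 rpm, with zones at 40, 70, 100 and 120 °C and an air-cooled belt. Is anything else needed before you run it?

Thank you for listing the zones. They take your drug through a solid-state change before the material meant to dissolve it has melted. Solids are often easiest to dissolve just after their lattice collapses, but left waiting in the warm, they can build a new one.

Your dihydrate will shed water around the 70 °C zone, probably leaving disordered drug. On the way to 100 °C it will cross its recrystallization range of about 85–90 °C, where even plasticized Soluplus is viscous or incompletely melted. Expect residual crystals, and no gain from having prepared the hydrate.

We suggest melting the carrier first, cooling it, and only then adding the drug. Please pack the dihydrate on its own and keep it fully hydrated, since anhydrous crystals act as seeds. We will feed carrier at 5.4 g/min through two kneading blocks at 140 °C, and set the drug port, later zones and die to 60 °C, checking the actual melt temperature. A second feeder will supply 0.69 g/min of dihydrate, which allows for its water. A 90° kneading block will sit immediately after that port, followed by long-pitch conveying elements, giving about a minute to the die at your 200 rpm.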